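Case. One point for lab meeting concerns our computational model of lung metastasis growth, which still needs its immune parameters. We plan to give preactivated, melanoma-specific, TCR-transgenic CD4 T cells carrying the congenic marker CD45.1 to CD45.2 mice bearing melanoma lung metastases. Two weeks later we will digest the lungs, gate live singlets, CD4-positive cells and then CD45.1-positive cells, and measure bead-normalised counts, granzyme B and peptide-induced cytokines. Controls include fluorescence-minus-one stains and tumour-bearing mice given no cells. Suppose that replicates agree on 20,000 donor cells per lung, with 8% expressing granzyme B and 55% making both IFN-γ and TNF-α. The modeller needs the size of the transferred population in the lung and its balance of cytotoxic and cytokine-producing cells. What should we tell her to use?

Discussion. The modeller wants all the transferred cells, while our gates report transferred cells that still stain for CD4. I need to decide whether those are the same population.

Host contamination is an unlikely problem, because the mice given no cells reveal false CD45.1 events. Rejection over the congenic difference could reduce survival, but the count would still describe the cells present. Beads do not correct for cells left in undigested tissue, although that is the usual limit on any recovered count.

The CD4 gate is different because it can select by cell state. CD4 is part of the antigen recognition machinery and can be downregulated on stimulation. These cells are preactivated, spend two weeks in mice bearing their antigen, and meet peptide again in the cytokine assay. Digestion may trim CD4 further, depending on the enzymes. I also know that a transgenic receptor can be expressed on CD4-negative T cells, so any in the inoculum could expand alongside the rest.

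All such cells would carry CD45.1 but be discarded before we looked at it. Neither fluorescence-minus-one stains nor untreated mice would reveal the omission, and replicates would repeat it faithfully. Would it matter? Purely as an illustration, another 20,000 donor cells with 50% granzyme B would double the population and move its granzyme-positive share from 8% to 29%. The model would then have both the wrong size and the wrong balance.

I do not know that such a population exists here, but I am sure this gating cannot exclude it, and checking needs no extra mice. We should gate CD45.1 directly from live singlets, set against the no-cell controls, and only then display CD4.

We should tell her to use the recovered count, granzyme B fraction and cytokine fraction from that whole donor gate. The figures of 20,000, 8% and 55% go into the model only if CD4-low and CD4-negative donor cells prove negligible.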